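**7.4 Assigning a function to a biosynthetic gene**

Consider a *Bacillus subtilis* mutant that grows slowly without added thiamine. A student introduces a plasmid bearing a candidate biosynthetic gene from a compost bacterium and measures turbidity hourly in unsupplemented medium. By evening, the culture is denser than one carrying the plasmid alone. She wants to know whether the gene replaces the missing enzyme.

Answering yes at this stage could mistake a sick control for a rescued mutant. A vector can promote lysis by a resident prophage, and cloning can disrupt the region responsible. An irrelevant gene then improves growth in every replicate. This happens with pBAD30 in *E. coli* GR536, which harbours ϕ80. The evidence is limited to that pairing, so the student must test her own.

She should grow four cultures, with and without thiamine: untransformed host, empty vector, candidate, and an inactivated candidate. Readings should be about six minutes apart and plotted linearly, since regrowth soon conceals a brief collapse. A dip that survives supplementation argues against vitamin starvation. To look for phage, she should centrifuge samples taken near any dip and spot serial dilutions of the supernatant onto a sensitive *Bacillus* lawn.

If only the empty-vector culture falters, the inactive construct should replace it, provided that it grows like the untransformed host. Otherwise, a vector that passes these checks can stay. Complementation requires an advantage over validated controls that is specific to thiamine-free medium.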